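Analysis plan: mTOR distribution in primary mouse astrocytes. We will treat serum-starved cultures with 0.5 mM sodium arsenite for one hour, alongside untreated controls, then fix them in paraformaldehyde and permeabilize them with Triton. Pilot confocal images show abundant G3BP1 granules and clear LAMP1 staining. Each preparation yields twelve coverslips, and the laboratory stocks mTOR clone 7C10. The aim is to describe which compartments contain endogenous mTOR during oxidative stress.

The natural first choice would be a single co-stain of 7C10, LAMP1 and G3BP1. However, 7C10 reveals lysosomal mTOR and can leave stress granules blank even when another mTOR antibody stains them. We will therefore assign an antibody to each compartment.

1. We will use Cell Signaling 7C10 for lysosomes and Santa Cruz sc-1549-R for granules. If the latter is unavailable or fails in mouse cells, we will screen antibodies against different mTOR epitopes on arsenite-treated cultures.
2. Because both antibodies are rabbit, each condition will have parallel, identically handled coverslips. One will receive 7C10 with LAMP1, and the other sc-1549-R with G3BP1. Both markers will go on each where host species permit.
3. A further pair will be stained for Raptor with the same markers. This mTORC1 subunit can leave lysosomes for granules while 7C10 signal stays, so lysosomal mTOR alone will not be reported as intact mTORC1.
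4. For each cell, we will divide mean intensity inside the marker mask by that in nearby cytoplasm. Treated and untreated cells will be compared within each antibody. We will not compare intensities between antibodies to assign shares of total mTOR.
5. Both stains will be tested by mTOR knockdown, with particular attention to granules. Knockdown checks visible signal and cannot uncover a missed pool. RagA and RagB depletion should additionally make the lysosomal stain diffuse.

We will look for lysosomes clustered beside the nucleus, with granules outside the cluster, and identify every focus by its marker. Granules containing Raptor but no detectable mTOR will prompt an antibody check before any claim of absence.

The evidence for this selectivity is qualitative, and cross-reactivity is not fully excluded. Since our expectations come from HeLa cells, we will confirm both patterns in astrocytes before collecting the main dataset.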